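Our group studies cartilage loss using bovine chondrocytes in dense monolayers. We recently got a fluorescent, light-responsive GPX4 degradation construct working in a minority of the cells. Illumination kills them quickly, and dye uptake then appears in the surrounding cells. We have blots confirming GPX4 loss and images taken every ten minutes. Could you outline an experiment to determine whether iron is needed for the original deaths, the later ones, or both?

The original deaths must be tested with a chelator that crosses membranes, so build the experiment around 2,2′-bipyridyl. Deferoxamine often works against slow, drug-induced ferroptosis, but it gets into cells inefficiently. When GPX4 vanishes suddenly, it can shield surrounding cells and leave the construct carriers unprotected. Soaking the cultures for extra hours does not reliably overcome this.

1. Prepare 100 mM bipyridyl in DMSO (15.6 mg/mL), and dilute it a thousandfold into medium for 100 µM.
2. Expose unlit chondrocytes for the intended imaging period. Cut the duration or concentration if you see toxicity.
3. Set up four conditions: bipyridyl, 0.1% DMSO, 100 µM deferoxamine and 3–5 µM ferrostatin-1. Deferoxamine probes whether spread needs extracellular iron. Ferrostatin-1 corroborates ferroptosis, which matters because bipyridyl captures other metals too.
4. Start every treatment before illumination and maintain it to the end. For bipyridyl, 30–60 minutes ahead is a sensible first attempt. Late ferrostatin-1 may spare only surrounding cells.
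5. Photograph and label the carriers before activation, as their fluorescent tag will be destroyed.
6. Draw separate curves of percent death over time for carriers and noncarriers, and compare the areas beneath them. A combined curve can make arrested spread resemble incomplete rescue.
7. Repeat your GPX4 blot under chelation, and illuminate cells whose construct lacks the degron to measure damage from light alone.

If bipyridyl saves the carriers, you have support for iron dependence of the original deaths, whatever deferoxamine does. If deferoxamine saves the surrounding cells while carriers die, spread probably needs iron at the cell surface, although that location is only inferred from permeability.

The distinction has not been widely tested, and other groups have had mixed results. Treat your first plate as a check that chondrocytes behave this way.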